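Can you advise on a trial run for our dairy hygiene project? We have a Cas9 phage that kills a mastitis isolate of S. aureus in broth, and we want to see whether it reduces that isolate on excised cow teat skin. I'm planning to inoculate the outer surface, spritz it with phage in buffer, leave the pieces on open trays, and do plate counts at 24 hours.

I would put the phage in hydrogel and wipe it on with a swab. Mouse skin shows why: a plain liquid spray of Cas9 phage achieves no detectable S. aureus reduction at an MOI of 500, yet swabbed gel at that dose reduces the load. The benefit remains to be shown for teat skin, but a failed spritz would tell you little about your phage. Use 500 particles per inoculated CFU, include non-targeting phage in identical gel as your 24-hour comparison, and make gel your starting formulation.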